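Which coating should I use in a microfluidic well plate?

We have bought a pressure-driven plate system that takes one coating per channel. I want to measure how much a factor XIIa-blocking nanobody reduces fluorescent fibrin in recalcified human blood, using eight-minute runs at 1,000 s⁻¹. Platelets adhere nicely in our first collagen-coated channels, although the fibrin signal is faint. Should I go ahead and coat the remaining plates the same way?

Add channels coated with collagen plus immobilised tissue factor, and make them your main test. Plain collagen barely clots this quickly, which can make your nanobody look weak. Tissue factor supplies much more fibrin without necessarily bypassing factor XIIa, so blockade can remove a larger amount.

Tune the coating until untreated fibrin appears mostly in the last four minutes, then compare vehicle-minus-nanobody coverage between coatings within each donor. Experience elsewhere is mixed, so validate your plates with corn trypsin inhibitor (40 µg/mL at collection). If it changes nothing, adjust tissue factor before assessing the nanobody.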